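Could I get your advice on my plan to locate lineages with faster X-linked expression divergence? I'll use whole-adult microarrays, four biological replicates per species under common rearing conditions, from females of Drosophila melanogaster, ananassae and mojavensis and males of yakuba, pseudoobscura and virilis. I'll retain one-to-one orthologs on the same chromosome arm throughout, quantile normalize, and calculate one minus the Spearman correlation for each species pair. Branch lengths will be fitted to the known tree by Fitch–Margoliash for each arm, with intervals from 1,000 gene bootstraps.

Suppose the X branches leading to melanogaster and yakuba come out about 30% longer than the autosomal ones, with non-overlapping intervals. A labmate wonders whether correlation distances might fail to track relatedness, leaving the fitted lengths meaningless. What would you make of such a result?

I wouldn't read that as faster X evolution in those lineages, because sex is confounded with species. Your labmate is right to worry here, although correlation distances can carry phylogenetic signal when the samples are comparable.

Think about what goes into the melanogaster–yakuba distance. They're your closest relatives, but you're comparing females with males. Whole adults differ enormously by sex, largely through ovaries and testes, so melanogaster females could well resemble mojavensis females more than yakuba males. Fitch–Margoliash must still fit your tree, and much of that sex difference will land on the two terminal branches.

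Would comparing X with autosomes cancel it? Only if sex affected both equally, and the X has a different share of sex-biased genes and distinctive regulation in the male germline. That could plausibly give 30% by itself. Bootstrapping genes just puts tight intervals around the same bias.

I'd profile the same sex in all six species, ideally both, and fit each sex separately. Then check that the distances fit the tree before comparing arms.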